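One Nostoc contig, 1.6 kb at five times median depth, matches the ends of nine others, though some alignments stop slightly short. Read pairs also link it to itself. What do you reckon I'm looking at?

Most likely it's an insertion sequence, with about five near-identical copies collapsed into one contig. Nostoc genomes are often full of them, and 1.6 kb is a typical size. Five copies would give ten flanking ends, so nine is a good fit, with the tenth perhaps on a short contig that was filtered out. Alignments that stop slightly short can still be true joins: a collapsed repeat's tip can run into the flank of just one copy, so it disagrees with the others. Check whether the tip matches just one neighbour. Differences between copies or the assembler breaking around the terminal inverted repeats can also shorten alignments.

The self-links have a few possible explanations:

- Two copies may sit in tandem or very close together. Pairs would then join the element's end to its start, and you might have six copies, which is well within the noise of a depth estimate.
- The element may form a circular transposition intermediate, as several IS families do. Expect relatively few junction reads, often with a short spacer between the ends.
- It could be a small multicopy plasmid, although that explains the nine matching ends poorly.

The quickest test is BLASTX against NCBI proteins, plus an ISfinder search. A transposase would largely settle it, whereas a replication protein would favour a plasmid. Then open the assembly graph in Bandage, where an IS should appear as one node with several branches at each end.

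For the self-link, map reads to two copies joined head to tail and inspect the junction. Support near single-copy chromosomal depth suggests a tandem pair, while much lower support suggests occasional circles.

Don't merge neighbours on these overlaps alone, since ordinary short pairs cannot span 1.6 kb and any left flank could be joined to the wrong right flank. Look for matching target-site duplications, typically 2 to 14 bases, to suggest pairings, though not every family makes them. Confirm by PCR from unique sequence about 200 bases outside the element, expecting roughly 2 kb for one copy or 3.6 kb for a tandem. At confirmed joins, trim any disagreeing repeat tip, keep the unique flank's sequence and count the overlap once. If you need a finished genome, 30 to 50x long reads is the easier route.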